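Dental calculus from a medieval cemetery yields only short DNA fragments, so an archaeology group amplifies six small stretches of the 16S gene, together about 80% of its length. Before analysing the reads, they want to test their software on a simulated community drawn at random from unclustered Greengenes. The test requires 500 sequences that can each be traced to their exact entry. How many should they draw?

A read records only the bases between its primers, up to the read length. Each entry therefore leaves a signature of six strings, with a blank wherever amplification fails. Entries sharing a signature produce identical data, even without errors.

It follows that a single neighbour differing only in unread bases destroys uniqueness. Unclustered databases are full of close neighbours, so 80% coverage makes only about 40% of entries unique, roughly twice the rate for V4.

To find your own rate, run in silico PCR on the whole database, allowing about two mismatches per primer. Keep the read bases without primers and group identical signatures. Let p be the fraction of entries that amplify and stand alone.

Each draw succeeds with probability p, so N draws yield Np unique entries on average, with variance Np(1−p). For 99% assurance, choose the smallest N satisfying

Np − 2.33√(Np(1−p)) ≥ 500.

At p = 0.39, that means about 1,390 draws. This starting value rests on one panel and one database, so substitute your own count.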